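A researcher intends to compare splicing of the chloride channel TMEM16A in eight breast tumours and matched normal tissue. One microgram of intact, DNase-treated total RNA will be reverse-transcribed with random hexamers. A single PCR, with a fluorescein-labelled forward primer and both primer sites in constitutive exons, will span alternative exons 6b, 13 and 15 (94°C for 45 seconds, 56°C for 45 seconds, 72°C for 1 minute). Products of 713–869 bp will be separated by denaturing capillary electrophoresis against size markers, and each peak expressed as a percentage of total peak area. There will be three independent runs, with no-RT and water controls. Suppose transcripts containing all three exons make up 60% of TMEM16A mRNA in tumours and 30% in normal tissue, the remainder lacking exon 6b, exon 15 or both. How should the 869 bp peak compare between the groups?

All the splice variants are amplified by the same primer pair, and each labelled strand carries one fluorescein, so peak area reflects the number of molecules regardless of their length. Denaturing electrophoresis separates any heteroduplexes formed late in the PCR. The full-length product is also well resolved, since omitting exon 6b or 15 removes several dozen bases.

Shorter templates can amplify more efficiently, which would understate the 869 bp form. However, it is only about 20% longer than the shortest product, a one-minute extension is adequate for these lengths, and intact, randomly primed RNA should give similar coverage of each variant. Any remaining bias acts in the same direction in both tissues. As a rough illustration, even a cumulative 20% disadvantage for the long product would turn 60% and 30% into about 55% and 26%, leaving the comparison essentially unchanged.

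The 869 bp peak should therefore be about twice as prominent in tumours, at close to 60% of total peak area against about 30% in matched normal tissue.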